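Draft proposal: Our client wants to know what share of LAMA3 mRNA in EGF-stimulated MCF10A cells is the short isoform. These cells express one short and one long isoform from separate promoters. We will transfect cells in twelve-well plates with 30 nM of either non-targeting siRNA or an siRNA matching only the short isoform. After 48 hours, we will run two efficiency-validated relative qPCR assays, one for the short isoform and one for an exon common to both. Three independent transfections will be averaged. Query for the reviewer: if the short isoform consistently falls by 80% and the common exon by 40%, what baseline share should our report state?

If the short isoform makes up a fraction of the total and loses 80%, the common signal should lose 80% of that fraction. Dividing 40 by 80 gives one half. Each assay is compared with itself across treatments, so I don't need their absolute signals to be comparable. Efficiencies are validated, and incomplete knockdown is already accounted for.

What I have taken for granted is that the long isoform stays put. Sequence specificity makes direct silencing unlikely, and separate promoters remove simple competition for one precursor. But LAMA3 encodes part of the laminin matrix these cells deposit and adhere to. Two days of depletion could alter adhesion signalling and, with it, transcription from the other promoter. The non-targeting control would not reproduce that response, and three transfections would simply repeat it.

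Would a modest response matter? If the long isoform rose by 20%, the same measurements would mean a short share of 60%. If it fell by 20%, the share would be 33%. I have no evidence of either change, but both are plausible, and these two assays cannot reveal them.

I am also assuming that cleavage removes the whole transcript. A lingering downstream fragment would retain the common exon and make me underestimate the share. Such fragments are usually cleared quickly, so this worries me less. Both uncertainties come from perturbing the cells, and counting each isoform in the control RNA would avoid them without another transfection.

I would state about 50%, explicitly as an indirect estimate that assumes the long isoform is unchanged. I am only moderately confident, because a response to knockdown remains an untested risk. Before releasing the report, I would measure both isoforms in the existing control RNA by isoform-specific digital PCR and use that ratio as the final figure.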